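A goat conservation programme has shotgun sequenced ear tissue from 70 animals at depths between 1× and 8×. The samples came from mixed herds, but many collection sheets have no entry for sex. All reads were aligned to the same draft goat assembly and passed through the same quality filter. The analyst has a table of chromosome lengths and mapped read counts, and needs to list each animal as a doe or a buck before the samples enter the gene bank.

Sex can be read from Rx, the ratio of X coverage to autosomal coverage, provided that the cutoffs suit the data. Theory puts females at 1.0 and males at 0.5, and the human rule requires a confidence interval above 0.80 or below 0.60. On an imperfect reference, however, both sexes can fall well short. Sheep mapped to Oar_v4.0 sit near 0.74 and 0.42, so a typical ewe goes unassigned. Incomplete assembly is the suspected cause, and extra depth does not remove the shift.

1. For each goat, divide each chromosome's mapped reads by its length.
2. Divide the X value by each of the 29 autosomal values. Rx is the mean of these ratios, and its standard error (SE) is their standard deviation divided by √29.
3. Plot Rx for all animals before choosing any cutoff, and confirm that there are two separate modes. If only one appears, add controls of known sex, because clustering will split even a single-sex sample.
4. Locate the clusters by k-means with k = 2. Read the upper one as XX even if it lies far below 1.0.
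5. Place two cutoffs in the gap, one below the upper cluster and one above the lower, with an unassigned zone between them. This choice has the greatest effect on the calls.
6. Call a doe when Rx − 1.96 × SE exceeds the upper cutoff, and a buck when Rx + 1.96 × SE is below the lower cutoff. Leave the others undetermined.
7. Check that the upper mean is roughly twice the lower, and compare calls with the completed sheets. Investigate mixtures or chromosomal abnormalities in animals outside both clusters.

For sheep on Oar_v4.0 at mapping quality 20, the provisional cutoffs are 0.65 and 0.50. Goats need their own calibration, as does any new assembly or filter. If the clusters turn out near 1.0 and 0.5, the conventional values will serve.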